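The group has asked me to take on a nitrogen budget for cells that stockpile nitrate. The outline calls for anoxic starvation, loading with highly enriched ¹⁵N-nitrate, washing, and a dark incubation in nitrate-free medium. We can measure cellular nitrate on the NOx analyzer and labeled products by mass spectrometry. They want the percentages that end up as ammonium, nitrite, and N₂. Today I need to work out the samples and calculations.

My denominator needs thought. The analyzer sees all nitrate, but I will be following only the ¹⁵N into products. Those match only if the store is almost fully labeled, and I can't count on that. Emptying takes under a day in some diatoms and over two in others, and washing leaves the interior untouched. If old nitrate makes up half the store, every yield will come out at half its true size. The essential measurement is therefore the store's own enrichment.

First, I'll set aside at least three replicates from each washed batch just as incubation starts. I'll open the cells with repeated freeze-thaw cycles and subtract the nitrate in the water clinging to them.

Second, I'll split each extract. One part goes to the analyzer. In the other, I'll remove existing nitrite, reduce nitrate with cadmium, turn the new nitrite into N₂ with sulfamic acid, and quantify its ¹⁵N by isotope ratio mass spectrometry.

Third, I'll divide ¹⁵N-nitrate by total nitrate to get f for that batch.

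Fourth, I'll compute each yield as the gain in excess ¹⁵N / (f × the decline in total stored nitrate), including the uncertainty in f. The gas term is excess ²⁹N₂ plus twice excess ³⁰N₂.

Fifth, I'll add the three yields. Only then will I think about leakage or assimilation. Bacteria could route a lot of nitrogen to nitrite and gas, so I'll keep measuring both directly.

All this assumes a steady f. I must confirm that no external nitrate is taken up, or else measure f at later times too. Products should rise as the store falls, and recovery significantly above 100% would mean that something is wrong.

I'll freeze backup starting samples. If I lose those as well as the originals, I can report only minimum yields based on tracer purity, alongside a range for plausible values of f.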